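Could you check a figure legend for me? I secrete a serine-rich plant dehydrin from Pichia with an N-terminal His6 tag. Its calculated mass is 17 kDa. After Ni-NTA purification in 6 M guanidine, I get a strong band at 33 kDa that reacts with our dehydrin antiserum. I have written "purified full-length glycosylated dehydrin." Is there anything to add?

For now, write "33 kDa apparent mass, antiserum-reactive, possibly truncated." Yeast proteases readily cut disordered chains, and O-mannosylation can slow a piece so much that it runs above the intact protein's calculated mass. Capture in guanidine does not prove that the tag remains. Tagless pieces can copurify, probably through native histidines, although that explanation is inferred.

Mark your lysines, arginines, Ser/Thr-rich stretches and histidine clusters, counting even three alternating histidines. If a cut after a basic residue could separate the tag from both a Ser/Thr stretch and a cluster, a tagless fragment is a leading candidate.

The most useful experiments are an anti-His blot beside your antiserum blot and Edman sequencing of every major band, including the highest. Multiply the number of residues from each observed start to the construct's end by 110 Da to get the maximum polypeptide mass. Check the bottom of a stained gel too, since a small tagged piece may escape blotting.

Restore "full-length" only with evidence for both ends, such as the correct start and a tag signal in the same band from a C-terminally tagged version.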